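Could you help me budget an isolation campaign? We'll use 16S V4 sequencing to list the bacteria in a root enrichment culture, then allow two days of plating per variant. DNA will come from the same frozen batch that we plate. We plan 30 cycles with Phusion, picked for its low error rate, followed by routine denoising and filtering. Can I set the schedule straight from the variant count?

Drift between sequencing and plating would normally worry people, but your single frozen batch takes care of that.

I'd question letting one performance figure guarantee a list on which all later work depends. Faults outside that figure still generate entries, and each costs as much to pursue as a real one.

Phusion's figure counts substitutions. It leaves out chimeras, stitched together during PCR from different members' genes. Those that survive filtering will lengthen your list, and you'll spend days hunting bacteria that don't exist.

An enzyme with better fidelity can make more chimeras. Tentatively, expect 8% from Phusion versus 1% from AccuPrime, whose extra substitutions mostly disappear on denoising. Chimera removal is much less dependable, so compare these two and KAPA HiFi on a defined mock and your extract, at 30 cycles and below. Count hybrids using the mock's true sequences, select on that result alongside denoised errors and yield, and budget from the list that enzyme produces.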